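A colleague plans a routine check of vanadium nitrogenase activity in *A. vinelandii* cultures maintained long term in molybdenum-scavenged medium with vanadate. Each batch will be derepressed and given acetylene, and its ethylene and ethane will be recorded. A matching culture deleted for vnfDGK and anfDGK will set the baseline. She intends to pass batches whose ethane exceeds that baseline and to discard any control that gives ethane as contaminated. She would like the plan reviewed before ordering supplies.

The baseline needs to change. Under this regime, the deletion strain reduces acetylene about as quickly as its parent and yields the same small fraction of ethane. The plan would fail good batches and throw away genuine mutant cultures. It also treats ethane as a signature of Vnf protein, although cells without that enzyme make it too.

She should settle strain identity by PCR and by immunoblotting derepressed cells for NifDK, VnfK and VnfG. Abundant NifDK is expected in the starved mutant, with little in the parent. Most importantly, she should assay both strains in her own medium, with and without 1 µM Mo, including cell-free blanks and a ΔnifDK culture. Molybdenum should raise ethylene roughly eightfold in mutant and parent and leave ethane undetectable. Her instrument must be able to see ethane at around half a percent of the depleted cultures' ethylene before an absence means anything.

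Approve the mutant baseline only if it proves to be at background while the depleted parent is active. Failing that, she should use cell-free blanks and support any claim about Vnf with evidence beyond ethane.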